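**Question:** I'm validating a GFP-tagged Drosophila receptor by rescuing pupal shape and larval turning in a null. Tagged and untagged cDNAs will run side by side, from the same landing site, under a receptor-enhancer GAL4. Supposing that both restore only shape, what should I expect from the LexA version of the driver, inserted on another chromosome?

**Best answer:** The tag is the usual suspect, but it couldn't explain failure of the untagged protein too.

Your fallback closely resembles your first attempt, and near relatives tend to fail for the same reason. Some mutant calcium-activated channels ignore both calcium and chemically similar strontium, yet cadmium shows that they can open. Your drivers are related through their enhancer. If that is the trouble, expect turning to fail again, leaving you to blame cell coverage or abandon a good construct.

A fragment of the receptor's own enhancer can itself disturb behaviour while letting shape be rescued, though how commonly is unknown. Measure turning with each driver alone in receptor-normal larvae, matching copy number and background, against driver-free controls. Then compare your cDNAs using an unrelated enhancer that covers the same neurons and is harmless by itself, keeping the old fragment out of the cross.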